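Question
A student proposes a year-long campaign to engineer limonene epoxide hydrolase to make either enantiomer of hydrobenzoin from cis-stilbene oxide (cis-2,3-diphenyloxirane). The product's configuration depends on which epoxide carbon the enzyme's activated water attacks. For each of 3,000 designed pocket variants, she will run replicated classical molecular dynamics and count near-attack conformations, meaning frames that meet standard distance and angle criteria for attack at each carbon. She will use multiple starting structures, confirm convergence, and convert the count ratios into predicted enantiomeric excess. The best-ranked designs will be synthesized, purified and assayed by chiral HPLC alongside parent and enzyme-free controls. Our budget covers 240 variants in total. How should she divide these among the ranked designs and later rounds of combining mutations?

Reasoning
The allocation depends on whether the ranking predicts selectivity. Counting near-attack conformations works when a qualifying frame at either carbon has about the same chance of reacting. That is plausible for a small aliphatic meso epoxide, where the pocket mainly controls where the water sits.

Poor sampling could spoil the counts, but replicates, multiple starts and convergence checks address it. Background hydrolysis would appear in the enzyme-free control. An intrinsic preference for one carbon also seems excluded, since cis-stilbene oxide is meso and both carbons are benzylic.

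That equivalence, however, holds only while the phenyl rings can exchange orientations. This enzyme is known to use acid-assisted opening, which should put partial positive charge on the attacked carbon. A phenyl stabilizes that transition state when its pi system overlaps the breaking carbon–oxygen bond, and much less when twisted away. The cis rings crowd each other, and a tight pocket can hold them at different angles. Two frames with identical water geometry could therefore face different barriers, which the classical counts would not register.

At room temperature, a difference of 1.4 kcal/mol changes a rate tenfold, enough to reverse a predicted three-to-one preference. Because each pocket sets its own ring angles, calibration against the parent would not remove the error. Water positioning may still dominate, but the risk is substantial, and testing only the top designs would leave failures hard to interpret.

She should therefore spend about 48 variants testing the ranking first. Phenyl torsions can be extracted from the same near-attack frames, and the set should cover both predicted enantiomers, with half chosen where ring alignment favors the same carbon as the counts and half where it favors the other. If measured selectivity follows the counts in both groups, the ranking stands. If the conflicting group fails, the designs should be reranked with alignment included, and if neither predicts well, measured hits should guide selection.

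The recommended split is 48 for that test, 72 for the best remaining designs, and 120 for two rounds of combining experimentally successful mutations.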